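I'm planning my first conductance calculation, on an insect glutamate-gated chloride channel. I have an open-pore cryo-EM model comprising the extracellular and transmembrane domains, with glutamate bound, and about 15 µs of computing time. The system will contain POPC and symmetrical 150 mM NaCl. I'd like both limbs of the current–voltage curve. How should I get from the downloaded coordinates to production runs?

You'll need restraints to prevent distortion under voltage, which means committing the whole ion pathway to one shape. Any accidental pinch in that shape becomes permanent, and can throttle transport far from the region you inspected.

In related cation channels, the pinch can lie in the fenestrations between extracellular subunits. Holding the deposited structure then gives severalfold too little inward current despite an open pore. I would suspect the same obstacle in yours, without assuming it. Because chloride entering the cell carries outward current, restricted entry would probably depress your outward limb and suggest false inward rectification.

So let the entrances relax before you fix anything. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate for 25 ns. Follow with four 1 µs runs without backbone restraints or voltage, retaining glutamate with 0.25 kcal/mol/Å² distance restraints. When domain RMSDs and opening radii stop drifting, take at least two typical frames with hydrated pores.

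Restrain each to its own coordinates at 5 kcal/mol/Å², and run three 150 ns replicates at each of 0, ±100 and ±250 mV. Do the same with the deposited model, and compare each limb separately to learn whether its entrances were limiting.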